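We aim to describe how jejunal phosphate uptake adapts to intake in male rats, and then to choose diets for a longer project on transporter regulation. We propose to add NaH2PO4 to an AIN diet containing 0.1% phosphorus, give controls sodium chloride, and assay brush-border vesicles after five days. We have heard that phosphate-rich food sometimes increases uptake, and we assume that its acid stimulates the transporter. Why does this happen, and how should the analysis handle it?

**Basis.** Diets enriched with dihydrogen salts can raise uptake in rats after an abrupt change from low-phosphate food or with four-hour daily feeding. The salts certainly add acid, which sodium chloride does not. That the acid drives the rise is only a hypothesis, and differences in base diet are another candidate. When every diet is at pH 7.2, jejunal vesicles show no rise and, less reliably, show a fall after five days. Laboratories have not all obtained the same results, so we will establish the response in our own rats.

**Procedure.**

1. We will make all diets from one base. For 0.6% phosphorus, each kilogram will contain 18.9 g K2HPO4 and 8.1 g NaH2PO4. For 1.2%, it will contain 41.3 g and 17.7 g, respectively.
2. We will account for the added sodium and potassium, since the richer blend supplies nearly 2% potassium.
3. We will measure all diets as identically prepared water slurries, confirming that the base and blends are near pH 7.2.
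4. If the NaH2PO4-only diet differs in pH, we will pilot it at 1.2% phosphorus alongside the base and the 1.2% blend. Feeding and sampling times will be identical.

**Analysis.** The main contrast will be the blend against the low-phosphate diet, estimated with a confidence interval from independent vesicle preparations. A second contrast, between the two rich diets, will show whether formulation affects uptake here. It may not, even though their pH differs.

**Decision.** A rise that persists with the blend will be credited to phosphate. A rise confined to the NaH2PO4 diet will be reported as an effect of that diet, without assigning a mechanism. We will build the adaptation curve, and choose the diets for the longer project, from the pH-matched series.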